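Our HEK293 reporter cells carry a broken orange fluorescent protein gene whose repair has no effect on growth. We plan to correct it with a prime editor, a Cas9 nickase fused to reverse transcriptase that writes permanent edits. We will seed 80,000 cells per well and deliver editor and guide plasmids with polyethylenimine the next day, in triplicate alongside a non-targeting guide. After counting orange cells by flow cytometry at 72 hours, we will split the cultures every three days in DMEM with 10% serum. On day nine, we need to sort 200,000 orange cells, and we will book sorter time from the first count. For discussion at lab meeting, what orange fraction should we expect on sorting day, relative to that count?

A repaired gene passes to daughter cells, so the orange fraction should hold steady if editing has finished and orange cells divide as fast as their neighbours. Losing the plasmids will not undo the repair, and the fluorescent protein is continually replaced. Splitting should not matter either, since a well-mixed suspension loses orange and dark cells in proportion, and carrying over thousands makes random drift negligible.

The repair is not all that distinguishes the orange cells, though. Polyethylenimine delivers DNA unevenly, and the edited cells will mostly be those that took up plenty. They also received the most polymer and bear the cost of making a very large editor, which can slow division or kill them. Their lightly transfected neighbours are mostly dark and healthy. A neutral edit can therefore mark cells that are at a disadvantage, and the non-targeting wells will not reveal this through colour, since they have almost no orange cells to lose.

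Between days three and nine, healthy HEK293 cells will double roughly six times. If the orange cells miss just one doubling, their ratio to dark cells halves, so an illustrative 20% becomes about 11%. Missing two would leave about 6%. Recovering normal growth as the plasmids disappear would stop that decline without reversing it.

Pulling the other way, some editing will continue after 72 hours, and some corrected cells will not yet have matured enough protein to be counted. That could offset part of the loss, but the editor is being diluted, and these latecomers belong to the same burdened population.

We should therefore expect a lower orange fraction on day nine, and use about half the first count as our planning figure. A fall is more likely than not, though its size is quite uncertain. We should book at least twice the sorter time that the first count implies, and recount at the day-six split to adjust the booking.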